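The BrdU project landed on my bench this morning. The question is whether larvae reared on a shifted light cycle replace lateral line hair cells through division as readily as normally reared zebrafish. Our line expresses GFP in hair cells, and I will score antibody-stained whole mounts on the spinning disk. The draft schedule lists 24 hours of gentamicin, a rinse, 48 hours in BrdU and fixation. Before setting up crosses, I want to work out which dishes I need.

BrdU, like EdU, marks only cells that copy their DNA while it is available. When will that happen here? The proliferative peak comes about 12 to 21 hours after acute injury, and injury begins soon after the gentamicin goes in. The draft probably supplies label after many precursors have finished S phase. Both rearing groups could then sit at the level of normal growth, and longer labeling would not recover the missed cells.

I will put BrdU in the gentamicin bath for all 24 hours, then chase for 48 hours in plain medium. Each light cycle needs a matching dish with BrdU alone. I also need enough fish to fix some at washout, since final hair cell number minus the washout mean gives me regrowth without relying on label.

I will count BrdU-positive, GFP-positive cells in a fixed set of neuromasts and average per fish. Damage must raise that count in normally reared larvae before I compare light cycles. The timing argument is largely inference, so my pilot will include labeling during exposure, afterward and throughout.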